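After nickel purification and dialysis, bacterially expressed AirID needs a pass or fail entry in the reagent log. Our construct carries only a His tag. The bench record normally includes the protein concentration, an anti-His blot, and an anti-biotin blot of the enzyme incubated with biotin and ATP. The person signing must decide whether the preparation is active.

1. Never fail it for a blank enzyme-only blot. Active AirID lacks the self-biotinylation band familiar from BioID and TurboID, although bait fusions can show one.
2. Combine it with biotin, ATP and AviTagged SUMO, which provides an acceptor that runs well below the enzyme.
3. Prepare the same mixture without AirID to reveal previously attached biotin.
4. Incubate, blot and pass the preparation if SUMO labelling exceeds the control, because this demonstrates catalysis.
5. Note any faint enzyme band, since evidence for its complete absence is limited.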